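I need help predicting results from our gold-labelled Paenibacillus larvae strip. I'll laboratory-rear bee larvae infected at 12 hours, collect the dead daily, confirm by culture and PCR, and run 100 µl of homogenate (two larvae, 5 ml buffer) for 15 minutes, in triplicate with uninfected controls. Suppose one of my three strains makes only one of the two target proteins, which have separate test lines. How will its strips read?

I picture the bacterium multiplying in the larval gut, breaking into the body and filling it around the time of death. With daily collection, it then spends at most about a day in the cadaver. Could it sporulate or digest the target before I test? Some of that may begin, but I expect plenty of vegetative cells and their protein to remain. Each strip receives about 4% of one larva, so the smallest, earliest deaths might give fainter lines, although a lethal infection should usually supply enough antigen.

I also wonder whether these fresh larvae flatter the strip compared with decomposed hive material carrying field strains. They may, which would matter for a claim about field sensitivity, but it doesn't alter this prediction for laboratory-reared larvae.

Once in the strip, the protein that the strain makes binds its gold-labelled antibody and is caught at its own line. The other line has no antigen to bridge it to the gold.

I therefore expect that strain's strips to show the control line and just one test line, the one for the protein it makes. Strains making both should show both test lines plus the control, and uninfected larvae only the control line.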